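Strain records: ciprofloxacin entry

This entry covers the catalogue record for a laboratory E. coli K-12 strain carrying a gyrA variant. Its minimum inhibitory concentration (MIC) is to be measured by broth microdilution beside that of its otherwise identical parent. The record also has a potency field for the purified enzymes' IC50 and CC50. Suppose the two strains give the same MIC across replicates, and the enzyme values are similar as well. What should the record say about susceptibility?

1. Identify what the call rests on. Midpoints can mislead when they are the sole evidence, because an E. coli gyrase variant can keep a low IC50 with a poison while cleaving much less DNA. That kind of call needs baseline-subtracted cleavage plateaus. Here, susceptibility comes directly from the growth of cells.

2. Confirm that the MIC reflects the altered enzyme. Gyrase is ciprofloxacin's main target in E. coli, so a resistant gyrase lowers susceptibility on its own, and the matched parent isolates the variant's effect. With gepotidacin, by contrast, sensitive topoisomerase IV can mask a resistant gyrase.

3. Check the usual growth and sterility controls, and verify that both strains had the same medium, inoculum density and incubation. These make the MICs comparable.

4. Enter IC50 and CC50 in the potency field with their assay conditions. They are being quoted only as half-maximal concentrations, so no further cleavage analysis is required.

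5. Record both MICs, and mark the strain's ciprofloxacin susceptibility as unchanged from its parent.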